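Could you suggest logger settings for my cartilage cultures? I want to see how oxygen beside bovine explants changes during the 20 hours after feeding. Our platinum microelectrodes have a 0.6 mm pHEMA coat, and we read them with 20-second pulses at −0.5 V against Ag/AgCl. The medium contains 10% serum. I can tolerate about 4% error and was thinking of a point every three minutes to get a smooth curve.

Allow each electrode at most 40 pulses, and preferably just read hourly. Three minutes may replenish the oxygen, but pulsing beneath thick pHEMA can add around 0.1% to the signal each time. Your 400 readings could add 40% and hide real consumption.

1. Set the minimum interval to drift per pulse × duration / tolerance. For you, that is 0.1 × 1,200 / 4 = 30 minutes. The coating needs over half an hour to follow most of a change anyway.

2. Verify that rate, which is only a starting estimate. Run three sensors half-hourly and three hourly for 20 hours in protein-free buffer at constant oxygen and temperature. Fit current magnitude, averaged over each pulse's last 5 seconds, against time. Percentage drift per pulse is 100 × slope × interval / initial magnitude. Slow down if you exceed your tolerance.

3. Test fouling separately, reading hourly in cell-free medium alongside buffer. Protein can cost roughly a fifth of the signal in a day, well beyond your allowance.

4. Compare air-saturated readings before and after culture, remembering that fouling and pulsing gains can conceal each other.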